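Cap cells, which support stem cells in the fly ovary, stay dark when the genetic driver c587 runs a fluorescent reporter. Yet the same driver can silence genes in them, probably because silencing takes less activity than visible fluorescence. The reporter draws the affected territory too small.

Now picture a rat with a spinal injury, placed on a turning rod to measure recovery. It may be able to hold on and simply decline. Give it zero seconds and you understate its ability. Both measurements ask for something extra, enough brightness or enough willingness, and both miss real positives.

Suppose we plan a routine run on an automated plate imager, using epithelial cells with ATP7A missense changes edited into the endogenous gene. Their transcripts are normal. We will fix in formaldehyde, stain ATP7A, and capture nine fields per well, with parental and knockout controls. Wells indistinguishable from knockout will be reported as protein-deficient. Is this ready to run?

Notice that one missing response settles the classification. Whenever that response has another prerequisite, the negative pile collects cases that don't belong. Our dark well corresponds to the dark cap cell or the rat's zero, and the prerequisite is crowding into the trans-Golgi network. In fibroblasts, even normal ATP7A nearly disappears when copper disperses it. This imager might do better, but if it doesn't, we will report misplaced protein as missing.

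So the plan needs two additions. Include copper-loaded parental wells, to see whether dispersed protein remains distinguishable from knockout. Then, since we can't watch a molecule refuse as we can a rat, run a Western blot on every dark line with both controls. With normal transcript, suspect failed Golgi localisation first, and report deficiency only when the band is weak or absent.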